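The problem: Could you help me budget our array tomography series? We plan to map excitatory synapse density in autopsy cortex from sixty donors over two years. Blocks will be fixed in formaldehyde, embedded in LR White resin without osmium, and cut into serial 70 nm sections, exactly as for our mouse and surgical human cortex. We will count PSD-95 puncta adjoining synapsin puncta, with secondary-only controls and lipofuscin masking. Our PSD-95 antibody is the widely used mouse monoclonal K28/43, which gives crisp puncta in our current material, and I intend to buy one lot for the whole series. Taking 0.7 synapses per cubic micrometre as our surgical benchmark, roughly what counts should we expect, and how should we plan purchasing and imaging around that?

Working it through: Let's start with what the benchmark implies. A field 100 micrometres square through thirty 70 nm sections contains 21,000 cubic micrometres, or about 14,700 synapses at 0.7. Age and disease might lower that to somewhere around 10,000, which is still plenty. Variation among blocks and donors would matter much more than counting noise.

But that assumes the antibody sees autopsy synapses as well as surgical ones. Resin, section thickness and species are not concerns, since your surgical material already tests them. Lipofuscin and nonspecific secondary binding are covered too. What remains untested is the period around death and the hours before fixation, and your controls detect only false signal, so they would miss lost labelling.

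Would that delay remove the synapses themselves? Postsynaptic densities are structurally fairly durable, but an individual epitope can be cleaved, modified or masked while the structure persists. As background knowledge, these densities thicken and recruit proteins during ischaemia. A monoclonal depends on one epitope, here exposed at a resin surface, so K28/43 could label beautifully in promptly fixed tissue and weakly or hardly at all after autopsy. I can't establish that from these facts, but it is a serious enough risk to stop a bulk order. One lot would simply make the failure consistent, and partial loss could pass for donor biology.

So I wouldn't forecast your measured counts from 0.7 yet. They could fall far below it even with synapses preserved, and extra imaging would not repair that.

Buy a small amount first and stain about six autopsy cases spanning your postmortem intervals, with surgical tissue alongside. Include synapsin and a second PSD-95 antibody against a different epitope on the same ribbons. If synapsin and the alternative stay punctate where K28/43 fades, switch antibodies. If both PSD-95 stains fade, you need another postsynaptic marker. Pencil in three stacks from each of two blocks per donor, or 360 stacks, and release the money for a single large lot only once that antibody has worked in your autopsy cortex.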